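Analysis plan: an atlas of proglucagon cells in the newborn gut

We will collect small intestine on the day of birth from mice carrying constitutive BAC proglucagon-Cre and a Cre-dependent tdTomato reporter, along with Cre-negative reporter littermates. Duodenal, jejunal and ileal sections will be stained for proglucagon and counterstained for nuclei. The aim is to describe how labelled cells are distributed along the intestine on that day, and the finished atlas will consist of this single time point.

Validation will use the newborn sections themselves. Such validation misleads when it is extended to older mice, because this driver also labels GLP-1-negative mesenchymal cells in villus cores, which are sparse at day 10 and present in adults. Our atlas concerns only the day of birth, when the label is confined to proglucagon-positive epithelial cells. The age validated is thus the age studied.

Imaging settings will be held constant, with Cre-negative littermates defining background. In each region, fields will be sampled systematically from a random starting point. An observer unaware of the region will count tdTomato-positive cells with a visible nucleus, record their proglucagon staining and measure the length of epithelium examined.

Density will be the number of labelled cells divided by epithelial length. Labelling efficiency will be the number of double-positive cells divided by all proglucagon-positive cells. Regions will be compared within pups, with litter accounted for in the analysis.

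No older cohort is required. We will present the counts as a map of labelled proglucagon-positive epithelial cells at birth.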